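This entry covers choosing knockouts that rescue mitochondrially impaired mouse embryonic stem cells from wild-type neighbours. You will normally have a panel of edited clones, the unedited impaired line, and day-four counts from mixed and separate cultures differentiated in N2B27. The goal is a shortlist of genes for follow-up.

Crowding alone can rescue impaired cells, probably by depleting the proline needed to repress their protective stress response. Counts from dense wells can therefore mislead your ranking.

1. Plate around 20,000 total cells/cm², because sparse cultures favour elimination.
2. Refresh medium containing about 0.2 mM proline daily, because shortage mimics rescue.
3. Test the unedited line at twofold higher and lower densities, because experience across labs is inconsistent.
4. Rank clones only where that line expands much less in mixtures than in healthy, density-matched monocultures, because rescue requires active competition.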